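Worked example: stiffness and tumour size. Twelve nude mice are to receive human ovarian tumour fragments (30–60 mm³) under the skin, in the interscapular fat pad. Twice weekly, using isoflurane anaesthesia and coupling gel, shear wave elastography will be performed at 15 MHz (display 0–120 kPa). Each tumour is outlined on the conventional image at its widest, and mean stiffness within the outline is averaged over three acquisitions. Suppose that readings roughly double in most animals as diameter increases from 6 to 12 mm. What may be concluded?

Let's follow the signal. The probe pushes tissue, a shear wave crosses the tumour, and the scanner converts its speed to stiffness, roughly three times density times speed squared. Doubled stiffness therefore means a wave about 40% faster.

On the way in we cross skin, which has its own stiffness. But it is only a few tenths of a millimetre thick and lies outside our outline. Any spillover touches a thin strip, proportionally larger in small tumours, so it is unlikely to create a doubling. Probe pressure could stiffen a protruding tumour, which we avoid with a generous gel layer.

Next the wave reaches the boundary, where reflections and spatial smoothing mix tumour with softer fat. Suppose, roughly, that a 1 mm rim reads half its true value. It occupies 56% of a 6 mm section and 31% of a 12 mm section, so we recover 72% and 85% of the true mean. That gives an apparent rise of about 1.2-fold, or 1.3-fold with a 2 mm rim. A doubling would need much more severe distortion.

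Finally we average the map, leaving out other planes and any unfilled pixels. We should check that maps are filled and below the ceiling, although clipping would understate the rise.

We can conclude that these tumours stiffen as they grow, with edge effects possibly inflating the twofold figure somewhat, which a central region would help check. We cannot say whether collagen, cell packing or growth-induced stress is responsible, or that stiffening drives growth.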